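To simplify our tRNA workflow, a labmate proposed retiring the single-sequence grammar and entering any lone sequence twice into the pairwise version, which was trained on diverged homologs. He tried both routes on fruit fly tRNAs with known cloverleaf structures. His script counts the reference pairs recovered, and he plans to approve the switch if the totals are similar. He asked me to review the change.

Similar totals would not justify switching, because his script never counts wrong pairs. Given identical inputs, a grammar trained this way can overpredict, apparently mistaking uniform conservation for evidence of stems. Recovery stays level while precision may sink by close to ten points. That estimate rests on little evidence, so he should match the grammars' training sets and also divide correct pairs by all predicted pairs for each route. Lower precision at equal recovery indicates overcalling. Meanwhile, lone sequences should continue to go through the single-sequence grammar.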